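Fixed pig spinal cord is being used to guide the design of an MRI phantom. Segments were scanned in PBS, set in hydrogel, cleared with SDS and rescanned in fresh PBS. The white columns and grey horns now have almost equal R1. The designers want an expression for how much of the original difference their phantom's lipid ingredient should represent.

Assigning the whole loss to lipid probably overstates it, because clearing also swells tissue. Suppose R = R(medium) + kM/V, with relaxing material M, relaxivity k and volume V. Subtracting grey from white cancels the medium, so uniform swelling by a volume factor s divides the contrast C by s. Tripling would hide two thirds of what survives.

Therefore bring s back to about 1 with 47.5% 2,2′-thiodiethanol, verify the volume and rescan. Report 1 − C(after)/C(baseline) in both media. This model is unvalidated and the solvent itself alters relaxation, so measure any recovery in cord without calling either result purely lipid.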